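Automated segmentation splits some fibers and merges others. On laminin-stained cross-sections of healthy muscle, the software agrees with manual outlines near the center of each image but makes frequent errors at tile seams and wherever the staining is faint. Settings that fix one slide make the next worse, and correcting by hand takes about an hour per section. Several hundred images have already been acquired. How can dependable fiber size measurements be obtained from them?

The best route is to correct the images, then use one trained model for the whole set. Errors at seams and in faint areas point to uneven intensity, which no single threshold can handle.

- Fix the tiles first. Apply flat-field correction, for example with BaSiC in Fiji, and restitch with blending. Dark bands indicate shading, while doubled or stepped outlines indicate misregistration. If only stitched images remain, use background subtraction and mild local contrast enhancement.

- Fine-tune Cellpose on 10 to 20 corrected crops covering seams, faint staining and every group. Your existing manual outlines can supply these. Set the diameter to a typical fiber, then freeze the settings.

- Exclude unreliable regions by fixed rules, blind to group. Drop folds, edge fibers and misaligned seams, but go easy on size filters, which can remove real small fibers.

- Validate against manual outlines from animals not used for training. Aim for mean size within about 5%, with similar errors across groups.

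Report minimum Feret diameter alongside area, with the animal as the replicate, and glance over every overlay.

If some sections still fail, sample several hundred fibers from tile centers spread across the muscle, applying the same rule to all sections. Restain or reimage only where you cannot see the boundaries yourself.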